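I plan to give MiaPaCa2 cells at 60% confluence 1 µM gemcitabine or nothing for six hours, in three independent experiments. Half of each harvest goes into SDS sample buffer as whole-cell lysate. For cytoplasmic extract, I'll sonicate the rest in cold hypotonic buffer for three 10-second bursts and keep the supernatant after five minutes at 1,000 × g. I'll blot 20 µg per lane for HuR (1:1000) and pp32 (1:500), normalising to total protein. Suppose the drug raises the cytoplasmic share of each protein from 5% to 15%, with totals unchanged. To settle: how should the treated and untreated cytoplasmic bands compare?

A rise from 5% to 15% would give threefold stronger bands, provided the nuclei stay intact. Three 10-second bursts of sonication will rupture most of them, and 1,000 × g will not pellet released protein or sheared chromatin. The nuclear 85–95% of HuR and pp32 will therefore largely join the supernatant, making it nearly a whole-cell lysate, and the totals are unchanged.

To see the shift, replace sonication with hypotonic swelling and gentle detergent lysis, pellet the intact nuclei, and check the fractions with tubulin and a soluble nuclear marker.

As planned, the treated and untreated "cytoplasmic" bands will be strong and about equal for both proteins, despite the real redistribution.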